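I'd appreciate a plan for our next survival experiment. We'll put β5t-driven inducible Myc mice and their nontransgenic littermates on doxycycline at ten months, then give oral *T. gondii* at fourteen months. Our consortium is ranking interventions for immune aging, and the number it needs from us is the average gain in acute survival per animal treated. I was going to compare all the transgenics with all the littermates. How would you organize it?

Keep the comparison you have. In this model, only about a third of induced mice regrow the thymus, and reporter labeling doesn't distinguish them. Someone asking what regrowth does would therefore need extra mice and ultrasound sorting before infection. Your consortium wants the average gain per animal treated, and nonresponders are part of that average. Leaving them out would overstate what induction delivers.

1. Define the acute survival window and humane endpoints in advance.
2. Base the sample size on the effect expected across all transgenics, which will be considerably smaller than the effect in responders.
3. Give both genotypes the same doxycycline course, and balance sex, housing and infection day between them.
4. Have the people who monitor the mice work blind to genotype.
5. Account for every induced animal, including any lost before challenge, and exclude none for having a small thymus.

You don't need imaging to obtain this estimate. Compare all induced transgenics with all treated littermates, and send the consortium the difference in acute survival with its confidence interval.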